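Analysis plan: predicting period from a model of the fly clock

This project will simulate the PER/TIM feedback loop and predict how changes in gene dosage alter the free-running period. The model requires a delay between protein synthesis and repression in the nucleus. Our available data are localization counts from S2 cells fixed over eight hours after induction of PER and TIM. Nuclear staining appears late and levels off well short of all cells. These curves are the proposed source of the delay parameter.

Before fitting, we will repeat the time course with constitutive, full-length importin α1 or empty vector, adding hourly early samples and blind-scoring onset and plateau. Limited evidence suggests that some S2 sublines have too little of this import factor, whereas its supply seems not to limit period in flies. Fitting the existing curves could therefore build a culture bottleneck into every prediction. Earlier or fuller entry with importin will show that import capacity shapes our curves. Either way, the delay parameter will remain provisional until checked in pacemaker neurons.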